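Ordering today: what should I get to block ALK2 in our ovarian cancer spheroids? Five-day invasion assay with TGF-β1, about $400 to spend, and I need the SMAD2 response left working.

Order 5 mg of LDN-193189 hydrochloride and a small vial of SB-431542, which together should fit your budget. LDN-193189 inhibits ALK2 while sparing SMAD2 at low doses, but also inhibits ALK3. If that distinction matters, choose LDN-212854, which favours ALK2 more.

1. Test 30, 100, 300 and 1,000 nM in spheroids, pretreating for two hours. Blot one hour after adding TGF-β1, and take the lowest dose that suppresses phospho-SMAD1/5 while leaving phospho-SMAD2 intact.
2. LDN-193189 alone may only partly block this TGF-β response. If a band remains at 1 µM, add 0.125 to 0.25 µM SB-431542, since SMAD1/5 is more sensitive to ALK5 inhibition than SMAD2 is. These doses are for mammary lines, so titrate and recheck both signals.
3. Put the drugs in both matrix and medium, and refresh them every 48 hours.
4. Include vehicle and drug-only wells, and check viability on day five so that toxicity isn't mistaken for reduced invasion.

Use SB-431542 at 10 µM as a control that blocks both branches.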